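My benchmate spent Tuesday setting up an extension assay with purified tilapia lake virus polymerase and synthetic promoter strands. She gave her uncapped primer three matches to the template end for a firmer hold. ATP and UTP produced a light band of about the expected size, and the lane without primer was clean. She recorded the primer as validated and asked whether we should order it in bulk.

Review: Hold the order, because neither lane tests the likely failure. The enzyme presents the second template base to incoming nucleotides and hides the third, so her extra match hinders seating. CTP pairs with that second base and can erase the product, apparently by competition, although direct proof is lacking. It can do so while the no-primer lane stays clean.

She should remove one base from the primer's 3′ end and run both versions in her original mix, with CTP added, and with every NTP. Order the version that still extends in the last two.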